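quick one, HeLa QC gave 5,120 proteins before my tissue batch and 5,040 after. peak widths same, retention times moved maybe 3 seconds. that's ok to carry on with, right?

Yes, carry on. A drop from 5,120 to 5,040 is about 1.6%, which is ordinary run-to-run variation, and unchanged peak widths with a 3-second shift mean the chromatography is stable.

Keep your usual QC schedule. I would only investigate if counts fell about 10% below your normal level or kept sliding over several QCs.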